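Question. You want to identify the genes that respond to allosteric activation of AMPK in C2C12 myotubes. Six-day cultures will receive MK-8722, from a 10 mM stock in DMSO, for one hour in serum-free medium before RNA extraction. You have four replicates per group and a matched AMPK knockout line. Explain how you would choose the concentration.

Model answer. The experiment credits everything a treatment does to one specific action, yet the strength of that treatment is still open. As exposure grows, it can damage the machinery that sustains a preparation, and the consequences get counted as the intended effect. For example, deleting an inhibitory receptor subunit in adult mouse hypothalamus can eventually kill the neurons, probably through overexcitation, so obesity attributed to altered signalling may reflect a lesion.

Here the vulnerable machinery is mitochondrial. Impaired respiration can raise AMP, which itself activates AMPK, so the gene list would overstate what allosteric activation does. The knockout cannot separate the two routes, since both need the kinase.

MK-8722 is known to recruit AMP sensing at a few micromolar and to impair respiration at 10 µM, even without cell loss. I would therefore titrate from 0.1 to 10 µM under the planned conditions, with phenformin as an energy-stress control, and blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172. Treating a rise in Thr172 as a warning, I would choose the lowest dose that strongly phosphorylates both substrates while leaving that site near baseline. If titration were impossible, I would use about 1 µM.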